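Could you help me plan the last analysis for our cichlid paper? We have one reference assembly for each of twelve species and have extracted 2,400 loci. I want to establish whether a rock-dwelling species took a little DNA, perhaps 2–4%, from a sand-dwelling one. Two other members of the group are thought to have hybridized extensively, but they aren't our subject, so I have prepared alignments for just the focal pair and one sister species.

The detail that matters is a 2–4% signal resting on one assembly per species, with known hybridizers left out. At that strength, including those fish, or modelling their exchange, can overturn a seemingly decisive bpp verdict.

1. Launch twelve-species runs now, using a fixed tree and two random halves of the loci. Time a pilot, and allow days per run.
2. Fit the extensive exchange and any other major candidates in both directions, with `thetamodel = linked-msci`. Consider ancestral and sister lineages too.
3. While waiting, try different third species, then about five species including the hybridizers.
4. Run both larger sets with the background events present and absent.
5. Under a uniform prior on the introgressed fraction φ, divide ε by the posterior probability of φ<ε, for ε=0.01 and 0.001. This Bayes factor supports each direction above 100 and rejects it at 0.01 or below.

Your claim needs support across species sets, models and halves. If they disagree, write "unresolved", because even the twelve-species answer is not guaranteed correct.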